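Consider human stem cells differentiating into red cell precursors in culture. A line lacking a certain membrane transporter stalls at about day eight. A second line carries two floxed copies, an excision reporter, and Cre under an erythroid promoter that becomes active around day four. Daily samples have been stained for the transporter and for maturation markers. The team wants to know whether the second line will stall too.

First measure remaining protein at each stage: R = (deleted − background) / (stage-matched control − background), using fluorescence intensities. To see why, note that promoter activation only makes excision possible. A cell excised at time s retains roughly 2^(−(t − s)/h) at time t, where h is the halving time, including dilution by division. Undeleted cells retain everything. With deleted fraction D, average protein relative to control is therefore (1 − D) + DR, which approaches zero only when D is high and R is low. Predict stalling only if both hold before the transporter is needed.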